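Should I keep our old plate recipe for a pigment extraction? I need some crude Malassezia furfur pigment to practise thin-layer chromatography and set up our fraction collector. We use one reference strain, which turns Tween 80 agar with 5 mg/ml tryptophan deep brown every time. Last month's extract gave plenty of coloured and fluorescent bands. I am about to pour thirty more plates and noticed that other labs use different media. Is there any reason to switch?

Best answer: Keep your recipe. The choice of base becomes a problem when people compare isolates on Tween 80 agar at about 0.5 mg/ml tryptophan or less and take a pale plate to mean a poor producer. Some capable strains barely colour under those conditions, so that job calls for peptone-free mDixon or a sulfate-containing glucose medium, with pale strains checked on both.

You are collecting material from a single strain that already browns deeply at 5 mg/ml. There is no pale result to misread and no ranking to distort, and Tween 80 agar at that dose is a workable preparative medium.

Pour the thirty plates, inoculate and incubate them as before, and harvest at your usual colour. Extract the agar along with the growth, because pigment is both secreted and retained. Take an uninoculated plate through the same extraction so that you can recognise bands from the medium, and run last month's extract alongside if any remains. Record the medium and tryptophan concentration on the label, then start your chromatography.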